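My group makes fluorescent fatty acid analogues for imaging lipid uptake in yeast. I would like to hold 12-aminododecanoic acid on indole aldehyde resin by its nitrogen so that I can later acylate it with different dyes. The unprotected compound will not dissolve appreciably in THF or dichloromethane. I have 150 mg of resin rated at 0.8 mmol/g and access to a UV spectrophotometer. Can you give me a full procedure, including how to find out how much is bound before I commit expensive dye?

Form the imine over a large excess of 3 Å molecular sieves, and take them out before reducing it. Your solvent will be 3:2 acetic acid/methanol, which works with excess amino acid even though it protonates amines. Trimethyl orthoformate would be the obvious water scavenger there, but sieves should give around three times the loading.

1. Dissolve 517 mg of amino acid (20 equivalents) in 7.5 mL of glacial acetic acid until no solid remains.
2. Place the resin, 5 g of beaded sieves and 5 mL of anhydrous methanol in a 50 mL polypropylene tube, and add the solution.
3. Shake the tube on its side for 18 hours at 37 °C.
4. Pour the suspended resin off the sieves. Let it settle, and use the supernatant repeatedly to flush out any resin left behind.
5. In a fume hood, add 226 mg of NaBH3CN (30 equivalents) in 2.5 mL of anhydrous methanol straight to the suspension. Stir at room temperature for 18 hours with the tube vented, since hydrogen is released and HCN may form. Handle the liquids as cyanide waste.
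6. Filter, rinse with methanol until free of dust, and dry to constant weight. Leftover dust makes the loading read low.
7. Swell in DMF and treat for 2 hours with 3 equivalents of Fmoc-OSu and 9 of DIPEA. Rinse with DMF, methanol and then ample dichloromethane.
8. Block the carboxyl using 2 equivalents of trityl chloride and 10 of DIPEA in dichloromethane for 18 hours, then wash and dry. When you need the acid free, use acetic acid/methanol/triisopropylsilane (80:15:5) for 1 hour.
9. Expose a weighed portion to piperidine and measure the solution's absorbance, A, at 301 nm with a 1 cm path. Calculate mmol/g as A × volume (mL) × dilution factor / (7.8 × mg of resin).

Divide your intended scale by this loading to get the resin mass, and remove Fmoc before coupling dye. The advantage of sieves rests on little evidence and may shift with chain length, so assay every batch and include a small orthoformate control if you want to confirm it.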